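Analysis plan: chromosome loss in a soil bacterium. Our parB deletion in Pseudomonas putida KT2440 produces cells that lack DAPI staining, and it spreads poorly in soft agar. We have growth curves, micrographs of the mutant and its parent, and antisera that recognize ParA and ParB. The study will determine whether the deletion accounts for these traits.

The primary test will be restoration of the native locus. In P. aeruginosa parB mutants, an integrated wild-type copy can give normal-looking ParA and ParB levels while segregation and motility stay defective. That evidence is limited to one allele and background, so we will keep our integrant to check whether P. putida behaves similarly.

We will integrate the wild-type region on a sacB vector, select the second crossover on sucrose, and confirm loss of the vector, duplication and deletion allele by PCR and sequencing.

Parent, mutant, integrant and revertant will be sampled in the same medium and growth phase. We will score about 1,000 cells to detect a defect and at least 5,000 to support full rescue. Zero anucleate cells among N will be reported with a 95% upper bound of 3/N. Growth and motility will be separate endpoints, supported by blots of both proteins and ParB immunofluorescence.

Recovery of the revertant will assign the defects to the replaced region, whatever the integrant does. It will not exclude effects on ParA or neighboring genes.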